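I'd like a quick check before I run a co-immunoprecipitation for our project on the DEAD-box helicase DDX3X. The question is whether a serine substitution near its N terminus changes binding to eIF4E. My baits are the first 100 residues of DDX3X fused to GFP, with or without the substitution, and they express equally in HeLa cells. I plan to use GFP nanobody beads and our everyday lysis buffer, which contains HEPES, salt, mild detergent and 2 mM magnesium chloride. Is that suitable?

Yes, use your everyday buffer. Magnesium becomes a concern when an active DEAD-box enzyme releases its partners through ATP turnover. In that case, it is worth lysing wild-type bait with 1 mM EDTA and no magnesium or ATP, alongside magnesium buffers with and without nucleotide. Your fragment ends well before the helicase core, so it has no ATPase cycle to stall.

Lyse cells carrying each fusion, and cells carrying GFP alone, on the same day. Save some input, incubate equal amounts of lysate with beads for an hour at 4°C, and wash all samples three times in the same way. Probe for eIF4E and GFP within the linear range of detection.

Check that the unsubstituted fragment recovers clearly more eIF4E than GFP alone. Then divide eIF4E by recovered bait and compare the two fusions across independent transfections. An RNase-treated aliquot will help show whether RNA bridges the association. Report the outcome as an effect on the isolated N-terminal region, since that is what you are measuring.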